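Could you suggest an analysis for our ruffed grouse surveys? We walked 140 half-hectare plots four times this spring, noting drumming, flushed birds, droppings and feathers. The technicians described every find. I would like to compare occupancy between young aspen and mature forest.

First grade every observation as ambiguous or unambiguous. A clearly seen grouse inside the plot confirms presence, as can unmistakable, newly voided droppings. Glimpsed flushes, other fresh-looking droppings and feathers remain ambiguous. So does drumming, which is easily misplaced. Accepting everything could inflate occupancy and blur your forest contrast.

Then fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with occupancy z depending on forest type, and separate true (p) and false (f) detection probabilities for each sign s. Fix f at zero for unambiguous observations, because those confirmed plots make both rates estimable.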